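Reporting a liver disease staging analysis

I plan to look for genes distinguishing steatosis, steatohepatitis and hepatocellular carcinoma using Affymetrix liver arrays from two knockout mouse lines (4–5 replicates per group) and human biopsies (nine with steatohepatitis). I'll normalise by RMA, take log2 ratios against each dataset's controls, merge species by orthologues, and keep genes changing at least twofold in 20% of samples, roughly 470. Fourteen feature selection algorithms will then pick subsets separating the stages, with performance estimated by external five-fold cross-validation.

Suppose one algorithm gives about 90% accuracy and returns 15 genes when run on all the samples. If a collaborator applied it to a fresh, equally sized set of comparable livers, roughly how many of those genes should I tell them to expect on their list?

The 90% accuracy describes how well the procedure classifies, and says little about whether it picks the same genes twice. Among 470 candidates, many will be correlated and nearly interchangeable. With only 4–5 mice per group and nine steatohepatitis biopsies, sampling noise can easily reorder them, so different lists can classify equally well. Chance alone would give about 0.5 shared genes (15 × 15/470), and strong markers will add some. Comparing your five cross-validation lists would help, although their shared training samples make that overlap optimistic.

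Tell your collaborator to expect only a few of your 15 genes, roughly one to five and possibly none, even if their accuracy is similar.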